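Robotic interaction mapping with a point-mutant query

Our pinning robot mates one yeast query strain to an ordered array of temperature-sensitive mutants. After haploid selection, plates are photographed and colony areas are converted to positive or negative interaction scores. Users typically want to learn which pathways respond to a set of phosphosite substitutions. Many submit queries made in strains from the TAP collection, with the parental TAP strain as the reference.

1. Remake the query without TAP before booking the robot. Introduce only the substitutions at the native locus by scarless replacement. Every double mutant inherits the query's tag, which could turn positive scores negative. For example, net1-6cdk suppresses cdc15-2 but reportedly enhances it when carrying TEV-9Myc.

2. Use the untagged parent as the reference. Normalizing to a TAP wild type cannot subtract effects arising only when TAP and the substitutions share a protein.

3. Sequence the complete gene, including the stop codon, since partial transfer produces a different allele.

4. Provide for robotic selection with a tightly linked marker outside the gene and its regulatory regions, placed identically in the reference. Genotype sample progeny, because recombination can separate marker and allele.

5. Pin at permissive and more restrictive temperatures to reveal both sickness and rescue.

6. Confirm important hits using the unmarked allele, tetrads and dilution spots, since array strains can harbor suppressors.

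7. Recheck disputed hits with wild-type and mutant queries, each tagged and untagged. The net1-6cdk evidence is incomplete and does not show how often reversals occur.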